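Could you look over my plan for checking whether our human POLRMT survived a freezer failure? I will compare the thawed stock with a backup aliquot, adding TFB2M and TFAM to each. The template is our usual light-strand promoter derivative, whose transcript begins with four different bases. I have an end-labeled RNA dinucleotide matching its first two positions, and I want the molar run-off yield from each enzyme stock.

Your dinucleotide is a reasonable choice. Trouble arises at the native light-strand start, where three identical bases let a dinucleotide slip or form a dead end, and the +1 to +3 trimer is needed instead. Your transcript begins with four different bases, so the primer has no neighboring register to slide into.

Go ahead with what you have. Add all four NTPs, stop both reactions within the linear phase, and confirm the product's length on a denaturing gel. Multiply the run-off fraction of each lane's counts by total primer concentration, then compare stocks.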